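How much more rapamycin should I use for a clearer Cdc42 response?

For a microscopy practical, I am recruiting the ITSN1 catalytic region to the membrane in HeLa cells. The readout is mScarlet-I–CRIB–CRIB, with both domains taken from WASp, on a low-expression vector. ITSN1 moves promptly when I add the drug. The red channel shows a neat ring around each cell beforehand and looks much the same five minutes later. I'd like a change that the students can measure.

Switch to one WASp CRIB fused to dimericTomato, and leave the dose alone. Your activator already moves. The likely problem is the ring, because directly linked WASp CRIBs can occupy the membrane without stimulation, even from a low-expression vector. Don't read it as active Cdc42. It may reflect strengthened phosphoinositide binding, although that idea is untested and the effect itself is only qualitatively described for one construct.

Pairing the domains through dimericTomato, or placing mScarlet-I between them, partly prevents the ring and gives more relocation than one domain alone. Try both beside a single-domain fusion and free fluorescent protein, and keep only designs without a strong initial ring.

Have students film faint cells for five minutes after rapamycin, subtract background, and work out the cytosolic drop as 100 × (1 − after/before). Even the dimer will retain about 70% of its cytosolic signal. They should also find an increased membrane-to-cytosol ratio and check shape with a membrane marker. Rac and Rho activators make useful negative controls, though overexpressed active Rac1 can bind the dimer.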